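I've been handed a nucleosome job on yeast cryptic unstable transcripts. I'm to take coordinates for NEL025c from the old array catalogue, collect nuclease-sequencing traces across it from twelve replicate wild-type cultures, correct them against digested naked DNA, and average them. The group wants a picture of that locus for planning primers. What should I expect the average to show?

The nuclease's sequence preferences would be most people's concern, but the naked-DNA correction addresses those.

What gives me pause is taking an average with an old catalogue involved. Merging unlike things can misrepresent each of them, as when dissolving all the stain in a bacterial culture well lets a heavy surface ring mask a change in the bottom film. In catalogue-wide profiles, entries that fail retesting for accumulation in rrp6Δ cells supply most of a 3′ dip that then gets assigned to the whole class.

That requires different loci in the average, though. My twelve traces all cover the same DNA in replicate cultures, so no other entry can lend it a feature.

I expect a less noisy version of a single trace, probably with a gap at the promoter. Whatever appears at the far end belongs to this locus. I'll normalise for depth, average the twelve and pass on the plot.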